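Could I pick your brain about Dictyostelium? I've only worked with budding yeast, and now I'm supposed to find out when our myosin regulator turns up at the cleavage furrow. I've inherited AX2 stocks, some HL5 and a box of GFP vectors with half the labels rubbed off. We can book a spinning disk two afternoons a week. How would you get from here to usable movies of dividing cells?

Start by sequencing the vectors, looking for an extrachromosomal, G418-selectable one, and tag your regulator at each end. Overexpression can make a brief visit look longer, so confirm timing with an mNeonGreen knock-in (500 to 700 bp homology arms, tandem tag if dim), checking it divides normally. Grow AX2 in HL5 at 22°C, never your yeast's 30°C, keeping them below 4 million per ml so they don't start developing.

Electroporate about 5 million cells in ice-cold H50 buffer, add 10 µg/ml G418 the next day, and expect colonies in one to two weeks. Freeze stocks early.

HL5 is autofluorescent, so settle cells on glass in LoFlo medium overnight, then refresh it with 2 mg/ml ascorbic acid. Film dim cells every 10 seconds, taking three to five slices with minimal laser, since they're light-sensitive. Division takes only minutes, so watch several fields, ideally with a red histone marker to time arrival from anaphase. If the furrow is hard to see, flatten cells under thin agar.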